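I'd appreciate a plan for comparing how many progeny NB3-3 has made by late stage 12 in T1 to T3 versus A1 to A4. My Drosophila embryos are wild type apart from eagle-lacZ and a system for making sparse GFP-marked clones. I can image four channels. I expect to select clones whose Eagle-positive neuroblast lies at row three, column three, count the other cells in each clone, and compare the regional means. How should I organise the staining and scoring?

Identify each clone's neuroblast with Msh, because your position rule would select different lineages in the two regions. At stage 12, abdominal hemisegments have four Eagle-positive neuroblasts, but thoracic ones have five. The extra cell lies at row three, column three, and thoracic NB3-3 is one place further out. Both express Eagle, yet they are separate stem cells with different progeny, so a gap between your means could have nothing to do with NB3-3 changing its behaviour.

1. Stain for GFP, the eagle-lacZ reporter, Msh and Deadpan. Deadpan distinguishes the neuroblasts from the progeny you want to count.

2. Locate all the Eagle-positive precursors in each hemisegment containing a clone. Expect five in T1 to T3 and four in A1 to A4, including abdominal NB6-4, which is a glial precursor.

3. Put aside the two at the rear, NB6-4 and NB7-3.

4. Of those left, call the Msh-negative neuroblast NB3-3. This is the decisive step, and it is the same in both regions.

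5. In the thorax, find the Msh-positive, Eagle-positive neuroblast immediately medial to NB3-3. This is the extra cell. NB2-4 carries both markers too, but lies lateral to NB3-3 in thorax and abdomen alike.

6. Write down the markers with every name. The extra cell is provisionally called NB3-4, a name that other maps use differently.

7. Check any cells you have already assigned by position. Compare the supposed NB3-3 in T3 and A1 of the same embryo. If it has Msh only in T3, you have paired different cells and need to reassign the thoracic ones.

8. Count the GFP-marked progeny in each clone, keeping clones of the extra cell in a separate category.

Calculate your thoracic and abdominal means using only the clones whose neuroblast you identified as NB3-3 in step 4.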